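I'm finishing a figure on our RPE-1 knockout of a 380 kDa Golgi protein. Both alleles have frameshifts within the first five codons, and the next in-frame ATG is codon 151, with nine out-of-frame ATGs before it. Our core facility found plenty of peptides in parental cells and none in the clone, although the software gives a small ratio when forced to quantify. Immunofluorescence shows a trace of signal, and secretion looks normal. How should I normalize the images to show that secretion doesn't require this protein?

You need an independent null before you can make that claim. Your clone could still contain up to about 10% of the normal protein, which might be enough for secretion. Setting it to zero would hide that remainder and lower every other measurement.

Very early frameshifts can escape nonsense-mediated decay, and translation probably starts farther along. Nine out-of-frame ATGs do not guarantee silence. Peptide identifications can also vanish while protein remains, and your forced ratio is only a rough upper bound near the noise floor. The 10% figure comes from just one large protein, so measure your own case as follows.

1. Start deleting the whole gene in parental cells now, because everything depends on this control. Confirm that the transcript is gone, and examine the locus, since intended deletions sometimes rearrange.
2. While those cells grow, run qRT-PCR on your existing clone. Normal or elevated mRNA leaves translation plausible. Ribosome association would add support without identifying the frame.
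3. Work out which domains and epitopes survive initiation at codon 151. Losing 150 codons at 0.11 kDa each removes about 16.5 kDa, which you might not resolve from 380 kDa.
4. Test several antibodies, and check whether the trace overlaps a Golgi marker.
5. Stain parental, frameshift and deletion cells in one batch with identical imaging settings. Take overexposed pictures too. Golgi staining that persists in your clone but disappears in the deletion indicates residual protein.
6. From unsaturated means, calculate (frameshift − deletion)/(parental − deletion). If the two edited lines are indistinguishable across replicates, you can call the trace background.

Then repeat the secretion assay in the deletion line. If you must submit sooner, subtract a control lacking primary antibody, report what remains as possible residual protein, and say that secretion is normal in a mutant with strongly reduced expression.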